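When does a weak signal reflect the route rather than the source? Cell biologists test for lipid transfer by separating donors from recipients with a fine membrane. They may see nothing even though unfiltered donor medium delivers lipid, possibly because large carriers cannot cross. Anything that restricts passage can cause such an undercount.

Exercise.

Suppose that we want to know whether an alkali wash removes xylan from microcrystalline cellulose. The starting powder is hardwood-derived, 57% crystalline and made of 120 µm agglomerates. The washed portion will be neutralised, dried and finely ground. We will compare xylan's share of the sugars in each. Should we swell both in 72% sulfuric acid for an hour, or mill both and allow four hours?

Solution. Processing changes the sample's physical openness as well as, perhaps, its chemistry. A difference in access can then pass for a difference in content. Intact agglomerates probably obstruct acid, as the membrane may obstruct lipid carriers. If the starting powder yields too little glucose, its xylan share will be inflated, and the wash will get undeserved credit. The resemblance has a limit, since a sieve excludes by size whereas slow soaking can be helped by waiting.

Take the second option. An hour fails to dissolve some agglomerated grades, and crystallinity gives little warning of which. Ball-mill and dry both samples, swell 5 mg of each in 50 µL of acid for four hours at room temperature, then dilute and autoclave. What little evidence exists shows better glucose recovery without appreciable loss of xylose or mannose. Express xylan per unit dry mass, and give each sample's total recovery, which may still fall 6–7% short.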